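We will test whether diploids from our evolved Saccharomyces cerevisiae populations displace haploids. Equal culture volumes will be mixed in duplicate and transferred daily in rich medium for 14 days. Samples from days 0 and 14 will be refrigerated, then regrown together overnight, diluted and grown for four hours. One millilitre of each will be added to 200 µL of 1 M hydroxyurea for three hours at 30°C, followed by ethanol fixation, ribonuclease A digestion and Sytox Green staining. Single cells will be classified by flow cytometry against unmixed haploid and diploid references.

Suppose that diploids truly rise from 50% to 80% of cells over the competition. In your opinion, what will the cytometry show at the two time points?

Let's imagine we get the wrong frequencies even though both references look good, and work backwards from the cytometer. It measures DNA, so a haploid that has replicated looks like a diploid that hasn't. Could haploids in our mixtures escape arrest more than the reference does?

Our hydroxyurea ends up at about 167 mM, within the usual arresting range, and we give growing cells three hours, enough for those past S phase to divide and stall in the next one. Forks still creep forward, so we expect broadened peaks somewhat above 1C and 2C, but separable ones. If 10% of haploids were misclassified, we would read 55% and 82%. To erase the rise, about 60% would have to be misclassified at day 0 and none at day 14. That is implausible for samples regrown and treated together, and substantial general escape would show in the haploid reference. Undivided haploid pairs contribute the same sort of error, which brief sonication and singlet gating should keep small.

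The other step our unmixed references can't see is competition during refrigeration and regrowth. Going from 50% to 80% raises the odds fourfold over 14 transfers, or about 10% per transfer. Regrowth adds roughly one more cycle, which would shift each reading up by about two or three points. The day 0 sample also spends two weeks longer in the cold, but yeast generally survive that well, and we would need a severalfold survival difference between ploidies to hide the change.

So we should see two main populations, with the haploid peak near 1C and the diploid peak at about twice its fluorescence. They should hold roughly equal numbers of cells at day 0, and about 20% and 80% respectively at day 14. The diploid estimates may run a few points high, but the displacement should be clear.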